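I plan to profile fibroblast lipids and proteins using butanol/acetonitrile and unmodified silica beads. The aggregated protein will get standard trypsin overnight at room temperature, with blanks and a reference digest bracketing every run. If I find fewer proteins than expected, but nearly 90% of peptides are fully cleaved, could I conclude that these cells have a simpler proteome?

Most people would worry about instrument sensitivity, but your reference digest will track that. I'm more concerned that your target is clumped. A reagent reports only on material it can reach, and the rest looks absent. Likewise, a chemical aimed at the inner face of a membrane transporter seems only partly effective until enough detergent lets it into the cell.

Your aggregates probably keep some protein from trypsin, so you could mistake lost identifications for biology. The cleavage score ignores everything left on the beads, and overnight digestion can score best while finding the fewest proteins.

Use heat-stable rapid trypsin in its own buffer instead, at 1:25 enzyme:protein, shaking for an hour at 60 °C. Expect about a quarter more proteins. Confirm that in your fibroblasts with four replicates per method at equal input, comparing identifications and coverage.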